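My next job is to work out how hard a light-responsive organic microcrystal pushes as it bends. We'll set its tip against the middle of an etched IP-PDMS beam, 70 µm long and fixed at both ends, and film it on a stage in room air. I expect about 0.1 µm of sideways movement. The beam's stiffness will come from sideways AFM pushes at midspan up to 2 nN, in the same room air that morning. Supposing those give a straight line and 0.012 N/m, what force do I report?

I need the stiffness that the beam has while the crystal is pushing it. Air calibration misleads when slender, etched IP-PDMS beams go on to work in liquid, where they measure about six times less stiff. Mine stays in air from calibration through filming, with the load at the same point and in the same direction, so the dry value is the right one. That gives F = kδ = 12 nN/µm × 0.1 µm = 1.2 nN, inside the calibrated range. I'll report 1.2 nN for that movement.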